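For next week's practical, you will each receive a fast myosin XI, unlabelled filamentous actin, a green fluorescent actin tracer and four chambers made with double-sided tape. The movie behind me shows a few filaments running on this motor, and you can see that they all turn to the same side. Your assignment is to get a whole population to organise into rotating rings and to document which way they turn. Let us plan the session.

Begin with sparse filaments, and increase the motor loading until their curvature stops rising. Divide 115 by that curvature in degrees per micrometre, and you have a rough lower estimate of ring diameter in micrometres. Do check, because even closely related motors may turn too weakly to make rings.

Now comes the decision that matters most. Aim for about 15 filaments per square micrometre, around where collective motion begins. You will want to add more to encourage collisions. Remember, though, that your filaments set off in streams along the direction you pipetted, and they have to peel away to make rings. Crowding appears to hold them in line. At several times the target, you may wait half an hour and still have only streams in view.

Try about 2.4 micromolar unlabelled actin with a trace of labelled filaments. Let it bind without ATP, then wash out whatever is unbound, since dense actin added with ATP and left unwashed tends to keep streaming. Gentle pipetting may help, though that is untested. Leave out methylcellulose, which destabilises rings at 0.5 percent or more. Count the labelled filaments and divide by both the area and the labelled fraction to get your actual density.

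Next, add ATP and record immediately for 15 to 20 minutes, keeping the light low to avoid bleaching. Some early rings will fall apart, so score after ten minutes. With a slow myosin, you might need 60 to 90.

Finally, confirm that each ring stays put and rotates the way single filaments curve. Around a tenth of its filaments may run backwards. If you get lasting streams, use less actin and check your wash. If you get only independent circlers, use more.

These figures rest largely on one motor, and the lowest workable density is unknown. Use your spare chambers to try neighbouring densities, and recalibrate whenever you change motor, filament length or additives.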